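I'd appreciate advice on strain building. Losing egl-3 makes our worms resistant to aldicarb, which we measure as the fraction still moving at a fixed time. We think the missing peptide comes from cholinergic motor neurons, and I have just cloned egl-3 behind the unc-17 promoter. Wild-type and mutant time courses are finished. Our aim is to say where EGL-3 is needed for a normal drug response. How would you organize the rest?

A rescuing tissue need not be the one that normally supplies a convertase, or the one that makes its substrate. The enzyme may be secreted, which could explain why intestinal expression can correct insulin-dependent dauer formation as well as neuronal expression, or better. The basis for that is slim, and results are mixed across labs without a known cause. EGL-3 can also rescue a phenotype completely from one set of neurons and fail from another, so find out which applies to aldicarb.

First, map the enzyme and your peptide with separate reporters in their genomic context. Alongside your cholinergic construct, make versions for another neuron class, intestine and muscle. Assay each beside siblings that lost the transgene, because you cannot count on muscle being inactive.

Score recovery as (M − T)/(M − B), where the letters are the fractions still moving among mutants, transgenics and wild type, respectively. Compare lines with similar expression.

Reserve most of your effort for excising endogenous egl-3 in cholinergic neurons and, separately, its other native sites. Resistance after cholinergic excision, together with single-copy rescue there, would justify your conclusion.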